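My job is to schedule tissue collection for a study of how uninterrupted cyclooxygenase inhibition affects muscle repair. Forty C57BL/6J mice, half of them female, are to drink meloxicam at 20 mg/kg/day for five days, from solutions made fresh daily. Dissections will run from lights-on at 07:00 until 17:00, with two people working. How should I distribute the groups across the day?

Deterioration in the bottle is the obvious worry, but daily replacement deals with it. What bothers me is expecting a steady level from a supply that comes and goes. With rapid removal, concentration follows the last few hours of intake, whatever the day's sum.

These mice will dose themselves mainly overnight, and their plasma meloxicam will then halve about every 2.3 hours. My first animals would have high levels and my last very little. Balancing the order would spread that difference evenly, but every treated mouse would still have had daily gaps. We could underestimate what sustained inhibition does to repair.

The treatment has to change before I draw up a timetable. Meeting the intake target won't keep daytime meloxicam in the estimated therapeutic range, and five days at this dose can cause intestinal injury and severe illness, particularly in our females. I'll propose carprofen to the veterinarian, with a pilot in both sexes: plasma at lights-on and lights-off, early and late in treatment, plus stomach and small-intestine histology. If that is satisfactory, I'll balance the groups across collection times.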